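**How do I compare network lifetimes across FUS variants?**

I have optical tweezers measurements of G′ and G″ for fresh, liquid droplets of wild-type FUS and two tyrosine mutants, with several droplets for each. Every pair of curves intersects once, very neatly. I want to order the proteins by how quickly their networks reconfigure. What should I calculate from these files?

**Accepted answer**

Calculate the slower time from a two-component Maxwell fit. Inverting the intersection frequency is risky however neat it looks. Once fast conformational motion contributes over roughly a quarter as much viscosity as the network mode, that estimate sits nearer the fast time and can be tenfold too short. You could end up comparing different motions in different mutants.

With ω in rad/s, fit these jointly:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Use the same nonnegative viscosities η₀ and η₁ and times τ₀ < τ₁ in both, with log residuals and several initial guesses. Prefer a simpler model if the residuals and an information criterion support it.

Then resample your droplets for confidence intervals, and make sure your frequencies bracket 1/τ₁, going lower if necessary. The summed viscosities should reproduce G″/ω at the bottom of the sweep.

Sort the variants by τ₁, leaving differences within error undecided, and list τ₀ and η₀/η₁ too. Bear in mind that the molecular labels on the modes are interpretations.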